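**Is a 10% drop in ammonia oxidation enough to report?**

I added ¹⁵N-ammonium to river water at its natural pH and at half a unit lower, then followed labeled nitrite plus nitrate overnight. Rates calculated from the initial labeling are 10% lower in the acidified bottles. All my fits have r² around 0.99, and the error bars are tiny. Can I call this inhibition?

Dividing by initial labeling is customary, but it ignores unlabeled ammonium regenerated overnight. Greater dilution in your acidified bottles could account for the entire drop. Replicates share this error, and even a halving of the label fraction can leave r² near 0.99 while understating rates by over a quarter.

Measure ammonium's ¹⁵N fraction throughout each treatment, then use rate = product ¹⁵N slope / time-averaged fraction. Alternatively, run matched ¹⁵NO₂⁻ isotope dilution bottles, which do not depend on ammonium labeling. Call it inhibition only if the decrease survives either check.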